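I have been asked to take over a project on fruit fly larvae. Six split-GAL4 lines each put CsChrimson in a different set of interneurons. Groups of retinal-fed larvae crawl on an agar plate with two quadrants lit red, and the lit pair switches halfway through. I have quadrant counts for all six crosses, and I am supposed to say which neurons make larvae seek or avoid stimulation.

First I need to know what these larvae would do if the light activated none of those neurons. I cannot assume an even split. Adult empty split-GAL4 controls carrying the effector can be attracted to red light even when empty conventional GAL4 controls are not. That evidence is limited and does not cover larvae, so I must measure my own baseline. Switching quadrants only cancels positional preference.

I will cross both empty hemidrivers, ideally at matching insertion sites, to our CsChrimson stock. Then I will interleave those larvae with fresh experimental groups, matching retinal, rearing and illumination.

Each plate gives one preference index, (lit − dark)/total, averaged over the ends of both light periods. The effect is the experimental mean minus the control mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and plate count, and I will correct for six comparisons.

Reliably positive differences mean relative approach, and reliably negative ones mean relative avoidance. If controls favor light, a line scoring zero could be aversive. For now, my counts only describe where larvae went.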